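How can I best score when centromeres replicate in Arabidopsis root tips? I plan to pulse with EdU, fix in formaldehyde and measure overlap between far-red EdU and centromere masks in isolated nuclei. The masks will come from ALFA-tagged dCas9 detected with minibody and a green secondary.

Your overlap scores depend on clear masks, so start with six ALFA tags on each end of dCas9. A shorter array wastes signal, because brightness relative to tracrRNA scales almost linearly from three to twelve tags. Expect about twice what three per end gives. Going to twelve per end seems worse, though that rests on appearance and is unexplained. Run equimolar 3+3 and 6+6 through your full EdU protocol with red tracrRNA, fixed exposures and a no-guide control. Build masks from 6+6 if green about doubles while red and background stay put.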